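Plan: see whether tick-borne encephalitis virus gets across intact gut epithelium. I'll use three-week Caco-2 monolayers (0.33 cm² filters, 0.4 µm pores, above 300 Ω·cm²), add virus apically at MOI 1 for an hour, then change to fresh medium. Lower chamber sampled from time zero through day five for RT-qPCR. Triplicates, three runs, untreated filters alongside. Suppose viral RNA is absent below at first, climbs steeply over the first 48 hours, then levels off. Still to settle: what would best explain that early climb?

Your RT-qPCR counts genomes in the lower chamber, whether they were carried across, leaked through or were newly made. Each route predicts a different time course.

Infection could kill cells and open holes, and 0.4 µm pores would readily pass a 50 nm virion. To explain the climb, though, damage would have to begin within the first day or two. Mature Caco-2 sheets seal around dying cells, and flaviviruses commonly release progeny well before causing substantial cell loss. Leakage is therefore more plausible towards day five. Your starting resistance cannot confirm this, so follow it daily against the untreated filters, with fluorescent dextran passage as a second check.

The other concern is attributing the rise to transcytosis of the inoculum. After the medium change, only bound, internalised and residual virus remains. Without replication, that finite pool should give a small rise, mostly within hours, and then flatten. Some transcytosis may occur, but it fits poorly with a steep climb lasting two days. Replication fits well, with a lag of roughly half a day, rapid amplification and then a plateau as production slows.

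The best explanation is productive infection of the Caco-2 cells, with progeny released basolaterally while the monolayer is still intact. That is a transcellular route across the barrier, although it does not show that incoming particles were ferried through. Total RNA in the cells and both chambers exceeding what remained after the medium change would confirm replication, and titrating the lower medium would establish that infectious virus arrives there.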